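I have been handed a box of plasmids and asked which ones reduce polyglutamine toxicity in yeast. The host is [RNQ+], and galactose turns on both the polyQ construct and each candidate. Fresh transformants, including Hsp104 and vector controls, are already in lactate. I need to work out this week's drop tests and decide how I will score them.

PolyQ can aggregate faster than a suppressor induced alongside it can work. Direct spotting might thus leave me a handful of colonies even with Hsp104. I will give half of each culture a night in selective 2% galactose, then spot both halves at matched densities. After that treatment, real suppressors should fill their spots while vector stays inhibited. I will also tally the directly spotted colonies against vector, because a repeatable surplus suggests rescue, probably from dwindling Rnq1 seeds. Support for this is narrow, so I will try my controls first.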